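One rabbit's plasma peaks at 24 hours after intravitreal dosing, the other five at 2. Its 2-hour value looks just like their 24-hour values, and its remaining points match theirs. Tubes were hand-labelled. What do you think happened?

That rabbit's 2-hour and 24-hour tubes were almost certainly swapped, and "2" and "24" are easily confused by hand. Truly delayed absorption would have shifted the neighbouring points too.

Check the original tubes, collection log and assay run order. Reassaying the originals will reveal a mix-up at the bench, but a mislabelled tube will simply give the same result, so use a separately labelled backup aliquot if you have one.

If you find independent evidence, correct the times and document why. Otherwise, keep the recorded values, flag the suspected swap and report the analysis with and without that rabbit, since the high 24-hour value will inflate its AUC. Median Tmax is 2 hours either way, and I wouldn't repeat the study. Next time, use preprinted labels coloured by time point.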